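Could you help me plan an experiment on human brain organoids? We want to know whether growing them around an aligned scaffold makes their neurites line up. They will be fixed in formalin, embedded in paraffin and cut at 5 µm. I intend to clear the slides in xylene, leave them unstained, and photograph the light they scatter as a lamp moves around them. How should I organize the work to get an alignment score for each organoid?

The fiber directions you can read from scattered light can depend on whether the section still contains wax. In at least some 5 µm sections of formalin-fixed human brain, both gray and white matter give orientations in paraffin. After xylene, unstained white matter still does, but gray matter sinks into noise. Your organoids may or may not behave this way. If they do, your workflow could make aligned neurites look disordered, so take the first scan in wax.

1. Cut scaffold and control organoids at the same thickness, with a few spares. Dry the slides and keep them out of xylene.
2. Set an exposure for the waxed slides, just below saturation at the brightest lamp position. Expect it to be much shorter than for cleared slides.
3. Record images at evenly spaced lamp positions around the full circle.
4. For each pixel, plot brightness against lamp angle. A fiber gives two roughly opposite peaks and runs perpendicular to the line joining them.
5. Check that the peaks are clear and that neighboring pixels agree. Mask the scaffold, scratches and knife marks.
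6. Score the accepted angles θ in each region as R = √[(mean cos 2θ)² + (mean sin 2θ)²]. Values near 1 mean parallel fibers. Average the regional scores for each organoid, and report the fraction of usable pixels.
7. Dewax a scanned spare from each group, reset the exposure and rescan the same fields. This tells you whether the organoid signal survives xylene.

You can then stain the study slides with hematoxylin and eosin and scan again. In human brain, staining restores some gray matter orientations, though the recovery can be incomplete.

Keep every organoid in the comparison at the same preparation stage. For this experiment, calculate all the alignment scores from scans taken in paraffin.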